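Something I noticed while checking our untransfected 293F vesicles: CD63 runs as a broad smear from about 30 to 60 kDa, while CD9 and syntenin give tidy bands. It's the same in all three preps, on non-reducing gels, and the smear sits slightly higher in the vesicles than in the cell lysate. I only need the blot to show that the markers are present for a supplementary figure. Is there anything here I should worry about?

No, that is just how CD63 should look, and your blot is fine for the supplementary figure. The protein itself is only about 25 kDa, but it carries three N-linked glycans that vary greatly in size, so it normally spreads over roughly 30 to 60 kDa. CD9 has little or no glycosylation and syntenin is cytosolic, which is why they give tidy bands near 24 and 32 kDa.

The slightly higher smear in vesicles is also common. It most likely reflects enrichment of mature, fully glycosylated CD63, whereas the lysate also contains molecules still being processed. Seeing the same pattern in three preps is reassuring, and there is no need to deglycosylate or repeat anything.

For the figure, I would do the following:

1. Show the whole smear with the molecular weight markers, and label it with a bracket. Cropping to the darkest part can make a normal result look odd.
2. Choose an exposure that does not saturate the middle of the smear, and keep the lysate and vesicle lanes together so that readers can compare them.
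3. Give the antibody clones, the amount loaded and the non-reducing conditions in the legend or methods. Keep those conditions for future blots, because many CD63 antibodies recognise an epitope that depends on disulfide bonds.
4. Include a negative marker such as calnexin if you have one or have spare sample, since reviewers often ask for it. It should be clear in the lysate and faint or absent in the vesicles.

For the legend, "CD63 migrates as a broad band, consistent with heterogeneous glycosylation" is all you need.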